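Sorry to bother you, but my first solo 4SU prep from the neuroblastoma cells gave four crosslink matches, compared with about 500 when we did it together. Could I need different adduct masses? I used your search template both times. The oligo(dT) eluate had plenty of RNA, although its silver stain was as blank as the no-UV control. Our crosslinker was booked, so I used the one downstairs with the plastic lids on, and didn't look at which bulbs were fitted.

It's no bother, and you shouldn't need different masses, since the same template worked before. Most likely the cells were barely crosslinked. Plenty of RNA with no protein above the no-UV control means the capture worked but little protein came with it, so the problem arose before the mass spectrometer.

1. The likeliest cause is that the downstairs unit has 254 nm bulbs. You need 365 nm for 4SU, and plastic lids block nearly all 254 nm light, so you would have lost ordinary crosslinking too. Read the label on the tubes, which may settle this in a minute.
2. If they are 365 nm, the dose may have been too low. Lids pass much of that light, but old tubes, the wrong sensor or a mistyped energy setting could leave you short. Check the setting and borrow a UVA meter if you can.
3. If the lamp checks out, suspect poor labelling, since oligo(dT) captures unlabelled RNA just as well. Use fresh 4SU, protected from light, on actively growing cells. Match our earlier conditions (100 µM overnight is typical).

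Before another full prep, try a small test with one labelled batch split between our crosslinker and a no-UV control. Add a dish treated as you did downstairs if you want to confirm the cause. For ours, rinse with cold PBS, drain well, and irradiate on ice at 365 nm with the lids off. Use the dose from our joint prep, or start around 0.2 J/cm² if it wasn't recorded. Capture the RNA, treat equal amounts with RNase, and run a silver stain, including any leftover good eluate.

You should see many bands that are absent without UV. If so, scale up and keep the search as it is. If it is still blank, check 4SU incorporation by thiol biotinylation and a dot blot.

I wouldn't spend more instrument time on this sample or trust the four matches, which could be false positives. Running that no-UV control was a good call, because it narrowed this down considerably.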